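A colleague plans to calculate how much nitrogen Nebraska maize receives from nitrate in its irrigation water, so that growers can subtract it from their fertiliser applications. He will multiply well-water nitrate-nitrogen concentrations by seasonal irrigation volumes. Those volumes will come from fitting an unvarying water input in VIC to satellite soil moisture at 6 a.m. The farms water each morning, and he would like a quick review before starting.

Expect this plan to overstate the nitrogen credit by about half. In VIC simulations of such fields, an unvarying input needs that much extra water to match morning-watered soil, even though weekly correlation remains excellent.

Results are not uniform across labs, so he should simulate equal water under both schedules. Dividing the gap in mean 6 a.m. moisture by the moisture gained per added millimetre, taken from a third run, approximates the irrigation error.

If that error would change the fertiliser advice, he should refit using the farms' real watering hours. Otherwise, he can proceed.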